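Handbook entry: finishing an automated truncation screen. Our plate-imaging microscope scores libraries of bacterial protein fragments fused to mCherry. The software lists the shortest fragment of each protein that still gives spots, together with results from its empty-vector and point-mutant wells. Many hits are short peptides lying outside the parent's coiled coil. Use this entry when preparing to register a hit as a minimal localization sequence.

1. Retest the hit on monomeric superfolder GFP (V206K). Weak mCherry self-association can apparently replace a deleted dimerization domain while every control well stays diffuse. How often this happens is unknown.
2. Include matched V206A and N149Y fusions. Both promote dimerization, so agreement argues against a quirk of one mutation.
3. Image free tags too, to exclude tag-only spots, and match protein levels, because concentration drives association.
4. Register hits that localize with V206K as needing no added dimerizer. Mark those localizing only with the dimerizing tags "sufficient when dimerized," so users know to supply pairing.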